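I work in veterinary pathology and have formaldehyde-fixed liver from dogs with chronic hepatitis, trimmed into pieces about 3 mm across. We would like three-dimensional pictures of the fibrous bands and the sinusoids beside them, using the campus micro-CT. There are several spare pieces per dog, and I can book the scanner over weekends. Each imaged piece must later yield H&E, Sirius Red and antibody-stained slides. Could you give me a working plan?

Keep most of the tissue out of wax until you have run a pilot. Embed one unstained spare in paraffin, cut a narrow core, and scan it overnight or over a weekend with drift correction and phase retrieval. These corrections matter greatly, because a laboratory source is weak and tissue differs little from wax. Cellular detail is possible, but laboratories disagree in their results, especially for liver. Section and stain that core, and compare it with the slices. If you can follow the sinusoids, stay with paraffin.

Otherwise, freeze-dry, so that air fills the spaces and sharpens the contrast. Skip eosin, which may help little and can limit later analyses. Use spares to settle acid concentration, timings and scan settings, and confirm that your dryer tolerates ethanol.

1. Measure each formaldehyde-fixed piece, and reserve an adjacent one for conventional processing.
2. Acidify with acetic acid.
3. Wash in phosphate-buffered saline, then remove the salts with ultrapure water.
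4. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass.
5. Measure again, and inspect for cracks and ice damage.
6. Mount rigidly in a dry, closed, thin-walled holder, with no wax or glue entering the pores.
7. Scan dry, with several voxels across a sinusoid. Voxel size is effective detector pixel size × R1/(R1 + R2), where R1 runs from source to sample and R2 from sample to detector.
8. Rehydrate, embed in paraffin, section and stain.
9. Match slides to the volume by their vessels, allowing for deformation.

A 3 mm piece may finish near 2 mm, holding about 30% of its volume, with its architecture largely intact. H&E, Sirius Red and some immunostains still work afterwards. That rests on limited, mostly qualitative experience with human liver, however, so test every antibody against your canine controls and validate any absolute dimensions.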